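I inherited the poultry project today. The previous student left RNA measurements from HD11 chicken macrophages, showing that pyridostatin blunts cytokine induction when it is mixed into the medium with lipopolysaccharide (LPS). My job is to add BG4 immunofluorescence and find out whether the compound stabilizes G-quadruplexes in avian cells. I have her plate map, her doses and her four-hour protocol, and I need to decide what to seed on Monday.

The natural move is to reuse her plate map, but comparing LPS with LPS plus compound could hide the very thing I am looking for. Macrophages that meet LPS first, or at the same time as pyridostatin, may show no BG4 increase at all. Her cytokine result is no protection, because suppression can continue without brighter nuclei.

So my answer has to come from resting HD11 cells, with pyridostatin in one well and vehicle in another. I will keep her four hours and her concentration, once I have checked that cells survive it alongside LPS. I will outline the nuclei, average their BG4 intensities and divide treated by vehicle, doing this on three separate occasions. I am looking for a ratio that stays above one.

Do chicken cells lose the signal too? I cannot assume so from a single mouse line. Her two conditions will therefore go beside my two in the pilot.

If only the resting cells brighten, I can still report stabilization. I cannot say that it lasts through co-treatment or drives her RNA changes.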